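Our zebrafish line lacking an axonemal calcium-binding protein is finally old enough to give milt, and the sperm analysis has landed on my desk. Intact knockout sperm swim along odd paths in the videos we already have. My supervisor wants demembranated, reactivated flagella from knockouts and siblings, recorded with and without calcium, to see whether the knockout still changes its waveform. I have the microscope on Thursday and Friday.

The whole comparison depends on having cells that beat in calcium, so Thursday goes to choosing ATP. My instinct would be to get a brisk beat in EGTA and add calcium afterward. But ATP buys speed at the cost of reactivated cells, and at pCa 4, 150–200 µM may cost me all of them while the control still moves.

My base will be 30 mM HEPES-NaOH at pH 7.2, 5 mM MgSO₄, 50 mM potassium acetate, 1 mM DTT and 0.5% NP-40. Sperm go into 20 volumes of this plus 0.1 mM EGTA, sit on ice, and get used within the hour. For reactivation I will dilute them into 10 volumes of base containing 50 µM ATP, 50 µM ADP and either 0.1 mM EGTA or 0.1 mM CaCl₂, nominally pCa 4. The ADP is there to narrow the spread of frequencies.

Next I will repeat both conditions at 100, 150 and 200 µM ATP with ADP unchanged, logging proportion beating and frequency in separate columns. The winner is whatever gives the most steady beating in calcium, probably 50 µM, and every sample gets it. The interaction is unexplained and its cutoff is not widely tested, so I will trust my own counts and redo them if I alter the buffer. Should only the calcium slides stall, I will reduce ATP first.

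On Friday I will record head-tethered cells with unobstructed tails at about 100 frames per second. For each, I need five or more tracings through one cycle, with pooled tangent angles fitted against arc length: θ(s) = κs + b. My asymmetry score is |κ|. Residuals should swing evenly about zero, and skew would send me to fit regions separately.

Siblings ought to look almost symmetric in EGTA, then slower and more one-sided in calcium. The write-up will include proportions beating and explain that these frequencies fall well below those of intact sperm.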